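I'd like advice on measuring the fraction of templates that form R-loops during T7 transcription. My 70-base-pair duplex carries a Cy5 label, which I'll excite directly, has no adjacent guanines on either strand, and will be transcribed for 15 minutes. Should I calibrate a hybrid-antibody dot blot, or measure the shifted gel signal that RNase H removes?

Free transcript is the usual worry, but it carries no dye and won't appear in your scan.

Defining a total by one reagent's response matters more, since unresponsive forms look absent. Antithrombin, for instance, binds only some 3-O-sulfated motifs in heparan sulfate, so binding can vanish while most of that modification remains. R-loops can likewise be undercounted when a stable G-quadruplex in the displaced strand makes them partly resist RNase H. Reports are mixed, so people with such templates should check digestion and count verified bands undigested.

That fold needs runs of guanines, however, and your duplex has none. Use the gel. Run digested and undigested samples side by side, and report the drop in shifted signal as a fraction of lane DNA.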